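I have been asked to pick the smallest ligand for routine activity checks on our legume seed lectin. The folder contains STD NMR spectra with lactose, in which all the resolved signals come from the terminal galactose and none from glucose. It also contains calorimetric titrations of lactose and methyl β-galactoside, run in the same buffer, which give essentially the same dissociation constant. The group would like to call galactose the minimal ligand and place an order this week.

Can I take the quiet glucose at face value? That would be risky if the lactose spectrum were all I had. STD reports nonexchangeable protons close to the protein, so a neighbouring sugar can bind through its hydroxyls, or beside protons lost in overlap, and still look idle. In that position I would test the terminal sugar's methyl glycoside and a linkage isomer before trimming anything.

Here, though, the glucose has already been removed experimentally. Methyl β-galactoside binds as well as lactose in the same buffer. A hidden contact worth just 1.4 kcal/mol would have separated the dissociation constants about tenfold, and the titrations show no such gap. Galactose suffices, and I need no further ligands to say so.

I will process the spectra normally, calculating (Ioff − Ion)/Ioff from the off-resonance and on-resonance intensities and listing overlapped protons as undetermined. My summary will name galactose as the minimal unit and cite the calorimetry alongside the NMR map. Then I will order methyl β-galactoside for the activity checks.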